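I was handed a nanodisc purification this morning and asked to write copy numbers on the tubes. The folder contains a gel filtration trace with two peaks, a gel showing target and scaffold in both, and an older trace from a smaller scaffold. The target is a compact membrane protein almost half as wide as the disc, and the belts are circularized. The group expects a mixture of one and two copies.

My instinct says more protein elutes sooner, but that ignores what leaves. With the perimeter capped, a second copy this wide replaces much of the lipid and adds hardly any external bulk. I will therefore pencil in two copies for the late peak and one for the early peak.

The older trace cannot decide it, because singles in a smaller belt may run exactly where my doubles do. Since this inversion has scant precedent, I will keep the tubes separate and request cryo-EM counts for both before making the labels permanent.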